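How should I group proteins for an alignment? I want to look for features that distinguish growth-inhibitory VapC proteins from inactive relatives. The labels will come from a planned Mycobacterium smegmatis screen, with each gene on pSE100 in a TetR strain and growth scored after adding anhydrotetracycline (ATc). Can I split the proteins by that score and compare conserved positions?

Secure the labels first, because that split could put an inhibitor in your inactive group. Rv3320c is negative on ATc induction, but in M. smegmatis lacking TetR it reduces transformation by a factor of a thousand or more. One such mislabel could hide a feature that inhibitors share.

Transform each construct into TetR-free cells, beside the same mass of empty vector. Calculate construct colonies per microgram divided by vector colonies per microgram. Inhibitors should come out around one thousandth or less, whereas one tenth can occur with other constructs. Check the same DNA in TetR cells without ATc, and use those colonies for your induction screen.

Even two negatives do not demonstrate an inactive protein, since some proteins stay scarce without TetR. For any negative on which your argument rests, sequence the promoter and insert from transformants, and compare tagged protein with a known inhibitor on a Western blot.

Then align two groups: "inhibitory in either assay" and "negative in both at the expression achieved".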